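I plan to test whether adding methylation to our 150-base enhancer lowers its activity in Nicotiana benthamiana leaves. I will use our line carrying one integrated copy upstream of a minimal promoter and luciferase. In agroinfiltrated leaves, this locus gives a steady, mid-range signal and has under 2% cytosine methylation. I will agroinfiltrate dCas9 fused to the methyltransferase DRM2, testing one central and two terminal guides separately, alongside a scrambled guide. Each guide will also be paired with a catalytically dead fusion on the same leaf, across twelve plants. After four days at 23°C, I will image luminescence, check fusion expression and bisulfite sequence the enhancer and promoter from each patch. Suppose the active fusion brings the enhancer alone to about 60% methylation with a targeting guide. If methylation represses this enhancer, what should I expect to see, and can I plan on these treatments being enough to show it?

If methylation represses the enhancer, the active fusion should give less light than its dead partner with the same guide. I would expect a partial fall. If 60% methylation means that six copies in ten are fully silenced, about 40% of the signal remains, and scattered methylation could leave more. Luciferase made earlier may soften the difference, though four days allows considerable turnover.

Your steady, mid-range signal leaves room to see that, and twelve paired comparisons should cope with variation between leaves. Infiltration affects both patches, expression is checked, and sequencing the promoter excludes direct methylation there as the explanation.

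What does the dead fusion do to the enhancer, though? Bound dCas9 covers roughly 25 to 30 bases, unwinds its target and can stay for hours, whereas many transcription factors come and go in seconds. Binding alone could therefore cost some light at a particular site, and your design already measures that. The dead fusion with a targeting guide, set against the dead fusion with the scrambled guide, gives the effect of occupancy. The active fusion occupies the same site with the same bulk, so any further dimming points to methylation. Because the three guides are used separately, most of the enhancer is uncovered in any one patch, and the result does not hang on a single position.

The other requirement is that the controls are not already methylated, since the enzyme would then have little to add. You have measured this very locus in agroinfiltrated leaves at under 2%, so reaching about 60% gives a large contrast, and you will confirm it in every patch.

Yes, you can plan on these treatments being enough. If methylation represses the enhancer, expect the targeted active fusion to be dimmer than both its dead partner and the scrambled controls, for whichever guides raise methylation. Run the twelve plants as you have described.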